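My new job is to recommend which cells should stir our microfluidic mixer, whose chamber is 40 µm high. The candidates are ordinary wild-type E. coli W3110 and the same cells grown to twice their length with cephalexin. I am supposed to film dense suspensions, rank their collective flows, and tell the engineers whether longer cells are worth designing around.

A quick ranking could blame length for something that stickiness did. Cephalexin is known from hands-on work to be capable of greatly increasing clumping in this strain, and the engineers would take my ranking as a rule about shape.

I'll make both candidates from W3110 Δflu, which lacks the adhesin Antigen 43. My grounds are that it has been used successfully; whether that adhesin causes the added clumping is still open. I'll grow cells in tryptone broth at 34 °C to OD600 0.7, giving one batch 0.01% cephalexin for the final hour.

After identical washes, I'll match the batches at our highest volume fraction and inspect them throughout a full mixing run. Lasting clusters count against a batch even if its cells swim well, whereas passing swirls don't. If clusters remain, I'll try removing debris or elongating without the drug.

At 40 µm, I expect the longer mutant cells to give weaker collective motion. An 8 µm chamber would only erase the difference. If both batches stay dispersed and show that ordering, I'll recommend normal-length cells.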